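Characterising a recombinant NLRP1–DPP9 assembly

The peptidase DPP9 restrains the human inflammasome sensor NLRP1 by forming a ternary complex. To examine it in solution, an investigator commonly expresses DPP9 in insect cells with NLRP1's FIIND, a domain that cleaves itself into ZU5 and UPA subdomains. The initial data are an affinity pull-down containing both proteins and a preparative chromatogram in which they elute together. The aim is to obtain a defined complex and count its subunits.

Such data arise because FIIND binds DPP9 by itself, in a rapidly exchanging interaction with a Kd of about 2–4 µM. Fractional occupancy equals F/(Kd + F), where F is free FIIND. When a column dilutes F to 0.5 µM, roughly one site in seven stays filled. An apparently successful preparation thus yields mostly unbound DPP9 on size-exclusion chromatography with multi-angle light scattering (SEC–MALS).

The ternary complex additionally requires a free UPA, whose N-terminus enters the DPP9 active site. Autocleavage supplies too little, since cleaved FIIND remains one particle that melts only near 70 °C. Cells release UPA by degrading NLRP1's N-terminal portion, so improving cleavage is no remedy. UPA must be expressed separately.

1. Coinfect with three viruses encoding DPP9, protease-cleavable GST–FIIND (residues 1064–1376), and SUMO–UPA. Attach SUMO directly to residue 1213, allowing endogenous SUMO proteases to create the native terminus.
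2. Use M1184V FIIND where possible, as it is almost wholly monomeric. Wild type assembles too, but also gives largely uncleaved oligomers.
3. Isolate the GST-bound material, remove the tag, and perform gel filtration, discarding void and oligomer fractions.
4. Analyse the pool by SEC–MALS at 0.5–1 mg/ml beside a preparation made without SUMO–UPA. The three-virus sample should give a double peak, each part of which needs its own fit.
5. Calculate candidate masses from 200 kDa per DPP9 dimer, 35 per FIIND and 18 per UPA. DPP9 alone measures 190–200 kDa. A leading peak of 250–265 kDa is consistent with one loaded protomer, whereas two would give about 306 kDa.

Results are not uniform across laboratories, so verify that the heavier species depends on added UPA. The stoichiometry rests on partly resolved peaks and may change with concentration or on cryo-EM grids. Rodent proteins may behave differently, as may full-length NLRP1, which binds more tightly and can release its C-terminal fragment through cellular turnover.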